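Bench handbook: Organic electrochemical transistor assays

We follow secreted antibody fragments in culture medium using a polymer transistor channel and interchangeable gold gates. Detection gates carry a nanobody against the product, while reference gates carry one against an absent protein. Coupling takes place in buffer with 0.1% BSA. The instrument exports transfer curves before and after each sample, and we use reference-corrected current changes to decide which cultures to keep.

1. Rinse freshly coupled gates with coupling buffer, then 1× PBS, to clear loose nanobody.
2. **Immerse all gates in 10 nM lysozyme in 1× PBS overnight at 4 °C.** This matters most. BSA-blocked references can change potential after meeting proteins that subsequently rinse off. The transistor converts that change into current, and reference correction then credits it to product. Lysozyme conditioning suppresses the change.
3. Rinse with 1× PBS and allow 15 minutes in blank sample buffer at room temperature, so baseline handling matches sample handling.
4. Rinse and measure in 0.001× PBS, where charge screening is weak. Repeat after each 15-minute sample incubation at physiological salt.
5. Challenge spare references, conditioned and unconditioned, with product-free medium and the full product range. Overlapping buffer curves cannot establish that a gate ignores protein. Accept conditioned references only within blank variability.
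6. Inspect each gate's curves separately to confirm that detection gates supply the concentration dependence.

Few surfaces have been evaluated, so repeat these checks whenever the coating changes. References that pass untreated need no conditioning.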